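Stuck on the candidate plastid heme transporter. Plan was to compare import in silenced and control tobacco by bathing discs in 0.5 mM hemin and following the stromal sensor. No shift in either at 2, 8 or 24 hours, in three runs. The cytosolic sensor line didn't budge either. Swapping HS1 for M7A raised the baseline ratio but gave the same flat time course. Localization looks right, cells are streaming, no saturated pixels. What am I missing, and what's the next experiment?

My best bet is that hemin isn't getting into the cells. The cytosolic sensor is flat too, so you haven't tested plastid import yet.

1. Delivery is the likeliest problem, since the cuticle blocks entry and hemin aggregates and sticks to cut edges. Bathing may not fail everywhere, so check by feeding parallel discs the heme precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness. Falling ratios with ALA but not hemin point to delivery. ALA generates heme inside plastids, so it cannot test import.

2. The sensors could already be full. M7A's higher baseline fits lower occupancy, making this less likely, but blocking synthesis for 24 hours with 125 to 500 µM gabaculine or 0.5 to 1 mM succinylacetone should raise ratios and create headroom.

3. The readout could be unresponsive. Subtract background measured in sensor-free tissue and add low micromolar hemin to a cleared extract, where green/red should fall.

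Next, run ALA and gabaculine on both sensor lines, with the extract test alongside. In the cytosolic line, also compare bathing with infiltration, which may not deliver hemin either. Dissolve it fresh in a little 0.1 M NaOH, dilute into buffer near pH 7.5, and infiltrate 0, 10, 50 and 100 µM with matched vehicle, keeping tissue dark. Image cut edges and centres at 0, 1, 3 and 6 hours. Return to silenced versus control only once hemin lowers the cytosolic ratio.

If it doesn't, try protoplasts, then intact chloroplasts from both stromal sensor backgrounds with 0.1 to 5 µM hemin. That also tests envelope transport more directly.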